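CD66c and CD33 are broadly expressed on second-trimester human fetal liver CD34+ cells. Expect a large positive fraction for each, so a dump channel or depletion cocktail containing either targets much of your CD34+ population. Your best bet is to leave both out of lineage exclusion, including commercial cocktails.

The reason for this broad expression is unknown. The markers may be present on stem cells, or they may lie mainly on progenitors and spare the rare engrafting cells. Do not count positive cells as myeloid-committed from staining alone, because establishing commitment or engraftment requires sorting and functional testing.

Anyone who needs to exclude cells with either marker should first use the steps below to count the phenotypic stem cells they would lose. If the loss is negligible, confirm it in another donor and check recovery after a small trial depletion.

1. Block Fc receptors and stain one aliquot with titrated CD66c and CD33 antibodies in separate channels, since a pooled channel hides which antibody removes which cells. Include a viability dye, CD34, CD38, CD45RA, CD90, CD49f and, if possible, CD201 and GPI-80.
2. Set thresholds with fluorescence-minus-one controls on fetal cells, without assuming that the main peak is negative. Adult blood mononuclear cells are a workable reference for mature subsets, though they largely lack granulocytes, the main CD66c-positive blood cells.
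3. Gate live CD34+CD38−CD45RA− singlets that co-express CD90 and CD49f. Plot CD66c against CD33 for each donor, reporting intensity as well as percentage when staining is continuous.
4. Calculate the fraction of these cells that each exclusion gate would remove. Measure the combined loss directly, since the markers may be correlated.
5. Size the main experiment around the smallest gate you need, which may be the double-negative one. Starting cells equal desired events divided by the product of gate frequency among CD34+ cells, viability, CD34 purity and recovery.

This pattern holds for enzymatically dissociated, bead-enriched, thawed fetal liver CD34+ cells at 16–22 post-conception weeks, though the positive fraction may depend on the antibody clone. A panel containing these lineage markers still separates adult blood mononuclear cells into mature subsets. Check expression before relying on either marker to deplete CD34+ preparations from other fetal ages, cord blood or marrow.

By default, keep CD66c and CD33 in their own channels and out of your depletion cocktail, and identify fetal liver stem cells with stem cell markers.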